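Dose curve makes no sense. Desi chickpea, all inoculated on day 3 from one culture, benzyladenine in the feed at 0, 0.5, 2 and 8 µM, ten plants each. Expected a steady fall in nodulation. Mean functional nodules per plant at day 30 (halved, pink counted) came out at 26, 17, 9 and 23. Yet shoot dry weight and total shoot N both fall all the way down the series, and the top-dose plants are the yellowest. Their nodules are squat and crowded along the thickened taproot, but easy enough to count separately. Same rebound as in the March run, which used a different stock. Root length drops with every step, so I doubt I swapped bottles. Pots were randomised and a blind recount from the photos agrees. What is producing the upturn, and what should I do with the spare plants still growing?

The upturn is most likely benzyladenine-induced pseudonodules being counted as functional nodules. In chickpea, these can develop pink centres by three to four weeks without any rhizobia, so they would enter both your count and the photo recount. Cytokinin can suppress rhizobial infection while triggering nodule-like growth by itself, so true nodules decline as empty ones appear. That fits the squat structures on a thickened taproot and the falling shoot N.

The alternative is that these are infected but poorly fixing nodules, crowded onto a short root. I'd use the spares to separate the two, in this order.

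1. Halve about 20 nodules per dose, drawn at random from several plants, noting colour, shape and position. Section one half, however pink, and stain with 0.05% toluidine blue at pH 4.4. Pseudonodules will lack the large, dark purple, bacteroid-filled central cells seen at 0 µM, though both kinds can have peripheral vascular bundles. Include the middle doses, since those counts may be inflated too.
2. Surface-sterilise a matching set of intact nodules, crush them individually and plate on yeast mannitol agar for 7 to 10 days at 28 °C. Mostly blank plates at 8 µM, with good recovery at zero, support pseudonodules. Freeze some for nodC PCR in case plates and sections disagree.
3. If you have access to a gas chromatograph, run acetylene reduction on fresh roots. Include roots without acetylene, because cytokinin raises their own ethylene output. Infected nodules with little activity would mean that fixation is impaired.
4. Keep a few plants per dose on their current feed until the results are in, so that you can resample.

The spares are already inoculated, so also sow a small uninoculated set at all four doses. The same pink structures appearing at 8 µM by day 30 without rhizobia would settle it. Don't simply subtract those counts, since inoculation may change how many form.

For now, report your numbers as pink nodule-like structures and use total shoot N as the better guide to fixation. Multiplying each count by the infected fraction of pink structures at that dose will estimate true nodules, and I expect the rebound to disappear.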